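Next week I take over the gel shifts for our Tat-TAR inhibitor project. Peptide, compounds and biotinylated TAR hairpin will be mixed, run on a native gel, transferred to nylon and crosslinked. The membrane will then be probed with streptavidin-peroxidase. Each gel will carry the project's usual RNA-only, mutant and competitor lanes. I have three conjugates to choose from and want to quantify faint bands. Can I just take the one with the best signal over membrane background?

Biotin, streptavidin and TAR together make me think of the trouble in TR-FRET. There, streptavidin sits in the well with the binding partners, and the signal persists without the RNA's binding bulge, whichever partner is biotinylated. Picking the brightest design in that setting selects for nonspecific signal, so mutants and competitors have to guide the choice.

My streptavidin arrives after electrophoresis. By then, bound and free RNA have been separated and fixed in place. Whatever causes the TR-FRET problem, a conjugate added to the membrane cannot change how much RNA was in the complex. Biotinylated TAR does allow displacement in this kind of gel shift. I am only choosing how well to see the bands, so the ordinary comparison is right.

First, I'll prepare one set of binding reactions and load it as three matching groups of lanes. I'll include a dilution series of the labeled RNA in each group to show the usable range.

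Next, I'll run, transfer and crosslink them under the same conditions, then separate the groups into strips. Each strip gets one conjugate, with blocking and washing as its supplier directs.

I'll develop the strips with the same substrate and image them at matched exposures. For each conjugate, I'll divide the intensity of the same faint band by that of an equal, empty area nearby. I'll discard saturated exposures and check that intensity follows the dilution series.

For the compound gels, I'll subtract local background and calculate the fraction bound as shifted intensity divided by shifted plus free intensity. The usual mutant and competitor lanes stay in, because they report on the binding reaction as they always have.

Nothing here calls for a new tag or another RNA construct. I'll keep the biotinylated hairpin and use the conjugate with the highest signal over background.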